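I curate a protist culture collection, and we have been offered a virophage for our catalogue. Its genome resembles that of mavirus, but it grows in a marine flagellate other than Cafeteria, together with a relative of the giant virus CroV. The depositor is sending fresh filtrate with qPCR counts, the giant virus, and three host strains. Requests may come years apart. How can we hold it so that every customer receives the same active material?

Aim to hold it as an integrated copy in cloned, cryopreserved host cells. Free mavirus-like particles reportedly lose infectivity when frozen, and qPCR would not reveal the loss. That report lacks measurements, and your virophage may differ, so compare the growth of thawed and refrigerated aliquots too. The cell route works only if it integrates and reactivates. Treat these Cafeteria settings as starting points.

1. Challenge each host with the giant virus alone, and choose a susceptible strain that releases no virophage. Resident virophages could make your product a changing mixture.
2. Refrigerate the filtrate and use it within two weeks. Filter it twice at 0.22 µm and check that the giant virus is gone.
3. Inoculate the chosen host at several doses without giant virus. Subculture 1 ml into 20 ml on alternate days for a week.
4. Quantify virophage polymerase B and a host reference gene in washed cells, using qPCR standard curves. Select cultures with 0.1–0.3 copies per host genome.
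5. Distribute 0.3 cells per 200 µl well over several 96-well plates. Screen after a week, expecting only a few carriers per plate.
6. Cryopreserve carriers and unmodified host by a procedure tested on this flagellate. Hold the giant virus at 4 °C and propagate it every few months.
7. To fill an order, expand thawed carriers to about 7 × 10⁵ cells/ml and add giant virus at a multiplicity of 0.01–0.1. At 90% mortality or more, filter twice and measure DNase-resistant genomes. Infectious particles may be five- to tenfold fewer.
8. Boost the yield with one round in unmodified host, at multiplicities of 0.1 for giant virus and 0.01 or less for virophage. More can suppress the giant virus it needs. Harvest likewise and ship chilled for use within two weeks.

List the deposit only after a frozen vial passes full recovery. Induce replicates, because reactivation can be erratic, and run unmodified host with giant virus as a negative control. Verify that the product multiplies only with giant virus, and sequence it, since each clone usually holds one variant. Schedule repeat checks, as survival over years is unproven.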